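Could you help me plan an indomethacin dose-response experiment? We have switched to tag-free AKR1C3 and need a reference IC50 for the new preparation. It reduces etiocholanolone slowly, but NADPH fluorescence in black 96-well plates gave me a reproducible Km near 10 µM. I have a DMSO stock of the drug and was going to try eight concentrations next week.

A fluorescence rate is only meaningful when the reaction's decline clearly exceeds that of its blank, and a reproducible Km doesn't guarantee this once inhibitor is present. Indomethacin suppresses NADPH emission while shrinking your small slope. At high doses the blank can outrun the reaction, making the net rate negative. Dose-specific NADPH calibration changes only the size of that number, and you can't add much enzyme without approaching the IC50. Use stopped reactions and quantify the product by GC-MS.

1. Run a pilot to verify that 5β-androstane-3α,17β-diol is the sole product and rises linearly for about 1000 seconds.
2. Spread your eight doses over 0.1–100 µM, in triplicate, with about 1 µM enzyme and 12 µM NADPH at pH 7.4. Include uninhibited controls and drug-containing blanks without enzyme, all at equal DMSO.
3. Warm for three minutes at 37 °C and start with 7 µM etiocholanolone.
4. Stop each at 1000 seconds with 200 µL cold acetonitrile. You can pause here at −20 °C.
5. Spike with methyltestosterone as internal standard and centrifuge. Combine the supernatant with 1 mL buffer, then extract into 5 mL tert-butyl methyl ether.
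6. Evaporate, add 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w), and heat at 75 °C for 30 minutes.
7. Inject onto a nonpolar column, making sure the closely eluting substrate and diol are resolved. Convert diol/internal-standard ratios using authentic diol standards weighted 1/x. Your quantification limit is a signal-to-noise ratio of 10.
8. Verify that blanks lack diol, divide concentrations by time, and express rates as percentages of the DMSO control. Fit activity = 100/[1 + ([I]/IC50)^h], where h describes steepness.

Optical corrections beyond blank subtraction have not been established for this system. To see how your reader performs, collect fluorescence from the very wells you later extract.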